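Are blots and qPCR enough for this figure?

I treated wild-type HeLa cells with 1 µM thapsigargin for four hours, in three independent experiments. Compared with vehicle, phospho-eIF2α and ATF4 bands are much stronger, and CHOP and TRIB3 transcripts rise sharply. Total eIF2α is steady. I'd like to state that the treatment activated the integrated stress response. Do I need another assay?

Data like yours arise when sudden ER stress activates PERK, which phosphorylates eIF2α, increasing ATF4 translation and then target transcription. These markers can miss weak, chronic activation, as in adapted knockout lines, where a normalized ATF4 translation reporter becomes useful. You applied a strong stressor for four hours and the markers clearly rose, so your assays are suitable. Quantify phospho-eIF2α against total eIF2α, normalize the transcripts to stable reference genes, show all three experiments against vehicle, and state that the response was activated.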